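How could an enzyme appear to favour a chemical group that it cares little about? People test pectin-cutting enzymes on commercial pectins with different amounts of methylation, but those products also vary in chain length. Shorter ones are often cut faster, so a fragmented, highly methylated product can suggest a false preference. The size link is only correlational, but I'd like you to remember the possibility: samples bring along other properties, and an assay may respond to those too.

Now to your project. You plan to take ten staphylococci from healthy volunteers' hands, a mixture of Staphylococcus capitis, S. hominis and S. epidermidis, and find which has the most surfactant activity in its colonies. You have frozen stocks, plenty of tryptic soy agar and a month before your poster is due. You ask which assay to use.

Your samples, too, may differ in kind as well as strength, and a test sensitive to both will promote whichever kind suits it. You will probably come across oil misting first. Think of its halo as the cleavage rate, and of easy movement over agar as the short chains. A strain whose phenol-soluble modulins dissolve poorly probably keeps those surfactants close by, so your poster could name the wrong winner.

A strain with a lesser halo really can yield the most active extract. An enzymologist can choose pectins of matching size, but you can't choose what your isolates secrete, so add a measurement that takes travel out of the task. Spot 5 µL on two sets of plates and grow both for 18–24 hours at 37°C. Mist one set. Scrape each colony from the other into 500 µL of sterile water, vortex for 10 seconds, and measure a 20 µL drop after a minute on Parafilm, including water and 1% SDS controls. Show both rankings, and let the drops answer your question about the colonies.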